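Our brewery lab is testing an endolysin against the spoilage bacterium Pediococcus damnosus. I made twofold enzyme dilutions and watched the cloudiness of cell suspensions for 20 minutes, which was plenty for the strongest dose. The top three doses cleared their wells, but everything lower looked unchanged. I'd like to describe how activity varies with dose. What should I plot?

Plot lag and maximal rate separately against dose, using a new recording of three hours or longer. Dilution can lengthen the quiet period before cells burst, so your unchanged wells may simply not have started. Endolysins differ in this, which makes it worth checking.

Let declining curves finish, correct for turbidity loss in untreated wells, and fit optical density to A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. This describes a fall from A1 to A2, centered at t0, with width τ. Your lag is t0 − 2τ, and your maximal rate is (A1 − A2)/(4τ).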